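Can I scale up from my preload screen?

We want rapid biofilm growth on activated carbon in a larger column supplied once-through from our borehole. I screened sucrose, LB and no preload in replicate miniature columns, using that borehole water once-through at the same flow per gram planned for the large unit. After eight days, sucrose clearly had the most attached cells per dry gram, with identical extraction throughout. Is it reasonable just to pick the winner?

Yes, go ahead with sucrose. A screen can pick the wrong preload when it is run in closed, unsupplemented flasks, where nitrogen and phosphorus run out and LB benefits from carrying its own. Your screen already used fresh flowing water at the intended flow per gram. Mineral supply per gram is concentration × flow × time ÷ dry carbon mass, so it will be the same in the large unit, and the ranking needs no correction. Keep the loading unchanged and harvest around day eight, as the extra biomass is temporary.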